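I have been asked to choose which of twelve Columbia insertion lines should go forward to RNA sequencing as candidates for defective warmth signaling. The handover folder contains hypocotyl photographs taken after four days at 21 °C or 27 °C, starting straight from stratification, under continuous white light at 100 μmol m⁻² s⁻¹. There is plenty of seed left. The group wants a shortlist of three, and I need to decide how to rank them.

I should rerun the assay where wild type responds strongly before ranking anything, choosing intensity, schedule and day length together. The inherited settings can be expected to lengthen wild type by only about a fifth, because CRY1 masks the response in young, brightly lit seedlings. A defective line could easily look normal.

In continuous light or long days, I can dim to about 10 μmol m⁻² s⁻¹ and keep the four-day schedule. Or I can stay at 100, give all plates four days at 21 °C, and shift half to 27 °C for another four. Either should give warm hypocotyls more than twice the control length. Seven days with 8-hour photoperiods can also work at 150 without a cool start. I will try the transfer.

First I will pilot Columbia and cry1 at 10, 40 and 100. Without long nights, weak Columbia beside strong cry1 calls for dimmer light or cool pre-growth. In the dim and transfer regimes, I should expect cry1 to fall below Columbia, which would not prove that CRY1 promotes warm signaling.

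I will then measure at least 30 seedlings per group in three biological replicates. From mean lengths, percent increase is 100 × (L27 − L21)/L21. Each line's increase divided by Columbia's gives my ranking. Absolute lengths go alongside, since a tall baseline shrinks the percentage.

For transfer controls, pif4 should barely respond and phyB should keep about a third of the normal response. If candidates need testing without cryptochrome interference, I will use four days of monochromatic red at 10. In continuous red, phyB should be nearly flat while pif4 keeps roughly 40%. Short days tend to weaken the red response, but I must compare day lengths here.

The white-light intensity guidance rests on thin evidence, and 10 is no proven optimum. Transfer also changes both age and temperature history, so the sequencing samples must follow the schedule I rank under.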